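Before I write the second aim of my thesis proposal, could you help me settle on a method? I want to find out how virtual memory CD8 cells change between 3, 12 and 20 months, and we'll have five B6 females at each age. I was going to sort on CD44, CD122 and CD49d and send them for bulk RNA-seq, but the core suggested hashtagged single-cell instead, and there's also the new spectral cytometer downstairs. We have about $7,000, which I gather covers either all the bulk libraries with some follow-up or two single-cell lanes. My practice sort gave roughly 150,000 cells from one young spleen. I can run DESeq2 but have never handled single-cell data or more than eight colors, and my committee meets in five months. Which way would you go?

I'd go with bulk RNA-seq, adding Ly49 to your sort. Five mice per age is a sound design, you can already analyze it, and it leaves money for validation. Single-cell would spend the whole budget on two lanes and an unfamiliar analysis, with only five months to work in.

Sort live CD8 T cells that are CD44 high, CD122 high, CD49d low and Ly49 negative (clone 14B11). The usual gate includes Ly49 positive regulatory CD8s, which peak around 12 months, so their genes could pass for virtual memory aging. Results on this vary between labs, so check the Ly49 positive fraction's size at each age and stain a fixed aliquot for Helios, which should be enriched in it. Bank that fraction separately.

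Your yield should still be ample, so take the same number from every mouse, say 50,000, into lysis buffer and use one low-input kit at 25 to 30 million reads per library. Balance ages across sort days if the mice are available together, and prepare all 15 libraries in one batch. Check yield and RNA quality from another practice sort first, aiming for a RIN of 8 or better. In DESeq2, treat age as a factor and use the likelihood ratio test followed by pairwise contrasts, since changes may not be linear.

Bulk can't distinguish a change in every cell from the expansion of a subset. To cover that, record frequencies and absolute counts for both fractions, and freeze spare splenocytes from each mouse. You can then test your best hits with an eight-color panel on the same animals. Try to have a spare or two at 20 months, and note any tumors or enlarged spleens. Old mice also develop large CD8 clonal expansions, so check any outlier for a dominant TCR V gene.

Single-cell would be the better choice if your main hypothesis were about new subsets or clonality and someone could commit to the analysis. Spectral cytometry is most useful later, once you have more candidates than eight colors can hold.

You could write the aim as defining age-related transcriptional changes in Ly49 negative virtual memory cells by bulk RNA-seq and resolving them at the protein level by flow, with single-cell on the banked samples as your alternative approach.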